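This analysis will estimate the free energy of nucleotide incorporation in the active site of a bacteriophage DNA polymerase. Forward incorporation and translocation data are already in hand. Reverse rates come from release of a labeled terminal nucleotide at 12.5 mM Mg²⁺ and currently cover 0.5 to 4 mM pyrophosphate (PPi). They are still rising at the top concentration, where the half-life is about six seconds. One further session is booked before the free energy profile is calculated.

Extend the reverse titration toward 12 mM before calculating energies, holding PPi with metal-free enzyme–DNA and initiating with Mg²⁺. Stopping at the roughly 5 mM solubility limit would leave the reverse constants, and hence the energies, poorly constrained. Precipitation takes about 30 seconds, so several half-lives should fit; verify this by turbidity.

Fit forward and reverse data globally, including translocation, without scaling for metal occupancy, because slow nucleotide release can mask moderately slowed chemistry. Since support comes from one enzyme, confirm that rates remain hyperbolic, and repeat with extra Mg²⁺ if they drop.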